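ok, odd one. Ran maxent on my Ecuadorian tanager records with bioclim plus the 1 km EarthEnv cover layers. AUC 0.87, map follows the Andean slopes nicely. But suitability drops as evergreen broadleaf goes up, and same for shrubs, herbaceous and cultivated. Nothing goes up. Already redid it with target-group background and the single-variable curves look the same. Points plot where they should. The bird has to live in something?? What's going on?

My best bet is that the model is tracking uncertain land cover. EarthEnv merges several maps, so its scores mix cover with agreement. Where the maps disagree, as is likely on cloudy, steep slopes, the score spreads across classes and a bird living there can seem to avoid everything.

Extract all 12 classes from the original files at presences and background, then compare totals and class means with your model inputs. Also map each pixel's highest score, excluding open water, beside suitability.

1. If that maximum is lower at presences and suitable sites than across the background, you could have misclassification, real mosaics or vegetation that fits no class. Only field data or independent, finer imagery can separate them, so don't claim edge preference yet.
2. If the totals are fine but an omitted class dominates, that may be your habitat. Look first at mixed/other trees, and combine the four tree classes into one forest layer. If it's something implausible, such as water or barren, check the layer names and satellite imagery.
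3. If your inputs are zero or total well below 100 across all classes, missing data probably became zeros during masking or mosaicking. Map the total, then rebuild with gaps as NA, downloading again if necessary.
4. Records may be pinned to towns and lodges, so check urban cover and coordinate precision.

Should EarthEnv prove unreliable there, try ESA WorldCover aggregated to 1 km fractions, or canopy height, though neither is sure to do better. Climate alone could produce your AUC and that convincing map, so run a bioclim-only model, compare predicted area and overlap as well as AUC, and hold off interpreting the cover curves.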